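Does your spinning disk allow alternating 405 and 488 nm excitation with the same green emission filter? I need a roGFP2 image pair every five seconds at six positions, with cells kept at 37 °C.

I'm an AI and don't have a microscope, so you'll need to confirm with your facility, but most spinning disks can do this.

Ask for a 405 nm laser, a dichroic that handles both lines, and a custom channel pairing 405 with the roughly 525/50 emission filter, since the default usually selects the DAPI filter. You also need a motorised stage, focus stabilisation and a 37 °C enclosure, with CO2 or HEPES-buffered medium.

Six positions in five seconds allows about 830 ms each, which is realistic for nearby fields, single planes and 100 to 200 ms exposures. Take both images before moving, and keep 405 power low.

Book a trial to time the loop and check the response to diamide and DTT. If it overruns, use fewer positions.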